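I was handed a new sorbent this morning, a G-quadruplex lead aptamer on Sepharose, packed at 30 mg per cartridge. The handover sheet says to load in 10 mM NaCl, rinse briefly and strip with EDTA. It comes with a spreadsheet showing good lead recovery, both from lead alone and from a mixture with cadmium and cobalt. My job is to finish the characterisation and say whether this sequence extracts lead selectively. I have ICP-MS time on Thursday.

The detail that matters is the 10 mM NaCl. So little monovalent salt leaves the backbone and support free to collect divalent metals, whatever the sequence. Those good recoveries might have appeared with any DNA. Nor does steady lead recovery from a mixture tell me that cadmium and cobalt were removed.

I need a medium that suppresses this background. Potassium-containing saline is tempting, but it can clear the competitors while still leaving lead on unrelated DNA. I will use only 5 mM MgCl₂ at pH 6.0, made with 1.02 g of hexahydrate per litre. Magnesium probably fills the nonspecific sites, though that is unproven. Other ingredients can undo the benefit, so any addition will need its own check.

I also need a parallel cartridge carrying poly-T. Shuffling such a guanine-rich aptamer would leave guanines side by side.

With my solutions at 4 °C, I will pass 5 mL of medium through each bed to clear storage liquid and EDTA. Next comes 1 mL of medium holding 30 ng each of lead, cadmium and cobalt, with its pH rechecked after the acidic standards go in. Then I will wash with a full 5 mL of cold medium, since a brief rinse narrows the gap between aptamer and control.

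For elution I will change to room temperature and apply 250 µL of 1 mM EDTA, pH 6.0, three times, stopping the flow for seven minutes each time. Without those stops I would need about 5 mL.

On Thursday I will measure every metal in every flow-through, wash and eluate, and calculate 100 × concentration × fraction volume / mass loaded. I will claim recognition if the aptamer eluate holds around 80% of the lead, against around 10% for poly-T, with cadmium and cobalt below 15%. A high control sends me back to the wash length or the medium.

Afterwards I can raise the load until recovery falls to find the capacity. My report must also say that this procedure does not remove copper.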